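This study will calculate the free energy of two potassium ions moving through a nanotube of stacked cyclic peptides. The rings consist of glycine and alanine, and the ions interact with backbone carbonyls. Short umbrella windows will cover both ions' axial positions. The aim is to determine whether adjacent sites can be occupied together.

The analysis will bias ion positions alone. Backbone coordination calls for more when a coordinating residue has side-chain rotamers that exchange slowly and exert different forces on the ions. Rotamer dependence occurs in simulations of CLC-ec1, where the angle at which F357 χ1 is held determines whether a two-ion minimum appears. Here, glycine has no side chain and alanine has only a methyl group, whose three staggered orientations are equivalent. There are no distinct rotamers to separate or weight.

Windows will span entry, the adjacent sites, exit, and a reference region with one ion in bulk water. The equilibration period will be removed from each, and neighboring histograms will be checked for overlap, with windows added at any gaps. The weighted histogram analysis method will combine them into a single surface. Block averaging and independent repeats will provide uncertainties.

Double occupancy will be judged directly from that surface, by comparing the two-ion region with the singly occupied reference.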